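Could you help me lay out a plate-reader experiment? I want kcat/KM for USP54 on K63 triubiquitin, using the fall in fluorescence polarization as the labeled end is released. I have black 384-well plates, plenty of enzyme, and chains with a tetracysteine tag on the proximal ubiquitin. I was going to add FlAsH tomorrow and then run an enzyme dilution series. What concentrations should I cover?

Hold off on labeling, because FlAsH inhibits USP54 whichever instrument reads the reaction, and your efficiency could come out too low. Make chains whose proximal ubiquitin ends in a tail with just one cysteine, and couple TAMRA–maleimide there. Before settling your dilution series, confirm on a Coomassie gel that these are cut about as fast as unlabeled chains under the same conditions. Shifting the series upward cannot repair dye interference. Then use 50 nM substrate with roughly 0.06–4 µM USP54. Fit each decay for k_obs, and estimate kcat/KM from the slope against enzyme concentration within the linear range.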